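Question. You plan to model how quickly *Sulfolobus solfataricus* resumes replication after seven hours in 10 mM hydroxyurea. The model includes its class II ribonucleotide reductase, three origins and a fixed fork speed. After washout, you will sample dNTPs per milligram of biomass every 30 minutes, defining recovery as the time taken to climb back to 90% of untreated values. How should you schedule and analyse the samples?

Model answer. The endpoint assumes that a stalled process has run out of material. When a process stalls for another reason and deliveries continue, material collects, and restarting draws it down.

Hydroxyurea probably leaves this reductase working, so living cells may begin recovery with a surplus. However, the treatment also leaves many dead cells, which contribute biomass without nucleotides. A climb in dNTPs per milligram could merely trace survivors outgrowing the dead, and the model would mistake population growth for pool refilling.

The analysis should allow dATP, dGTP and dTTP to start two- to threefold high relative to total NTPs, and dCTP to start as low as half its normal value. This pattern is not found everywhere, so confirm it in a sample taken just before washout. Then use a closely spaced pilot series to set the intervals, since the speed of any return is unknown.

At each time, measure all four dNTPs, all four NTPs, intact cells and viability. Normalize to summed NTPs only where NTPs per intact cell remain steady, because an NTP rebound would resemble dNTP consumption. Failing that, use amounts per intact cell. Score each pool's return to baseline from either direction, and time the restart itself from DNA content.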